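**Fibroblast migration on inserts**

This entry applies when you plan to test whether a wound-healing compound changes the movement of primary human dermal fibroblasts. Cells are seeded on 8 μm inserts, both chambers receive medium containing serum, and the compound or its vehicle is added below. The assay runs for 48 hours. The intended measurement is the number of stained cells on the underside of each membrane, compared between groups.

An underside count includes only cells that have crossed and stayed attached. In long assays with serum in both chambers, human carcinoma cells cross and drop into the lower well, and treatments that weaken their anchoring increase this while the underside count can remain unchanged. Whether non-cancer cells such as fibroblasts do the same is unsettled, so assume neither way and let the wells decide.

1. **Run the assay for its usual duration.** The inspection needs to reflect the conditions you will report.
2. **Keep the lower plate when you remove the inserts.** Any cells that have left the membrane are in it, and discarding it loses them for good.
3. **Examine the wells under a microscope before removing the medium.** Focus on the floor for settled cells, then above it for floating ones, which aspiration would remove.
4. **Examine both vehicle and compound wells.** A treatment can cause substantial drop-off when controls show little, so an empty control settles nothing.
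5. **Fix, stain and count the undersides as usual.** When the lower wells are nearly empty in both groups, this readout is enough and you can stop here.
6. **Otherwise, count the floors of all groups.** Remove the medium, fix with 70% ethanol, wash twice with PBS and count eight random fields at 100×. Random fields keep you from favoring crowded patches. Note any floating cells in your record, because this count omits them.
7. **Describe a floor increase without assigning a cause.** It could reflect looser attachment, more crossing, or better survival and growth after landing. The count finds the missed cells in each case.
8. **Report the two compartments side by side whenever you count floors.** Give vehicle and compound results from three independent experiments, and record a reproducible floor increase as a compound effect even when the undersides match.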